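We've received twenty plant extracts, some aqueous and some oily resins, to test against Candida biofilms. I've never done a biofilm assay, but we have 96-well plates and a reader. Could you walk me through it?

I'd grow 24-hour biofilms, treat them for another 24 hours, and measure metabolic activity with XTT. Do one practice plate without extracts first, using a reliable biofilm former such as C. albicans SC5314 under BSL-2 conditions.

Grow an overnight culture in YPD at 30°C, wash twice in PBS, and count and adjust to a million cells/mL in MOPS-buffered RPMI 1640 at pH 7. Add 100 µL per well to flat-bottomed, tissue-culture-treated plates, filling the outer wells with PBS to limit evaporation. Incubate at 37°C for 24 hours without shaking, then wash twice with PBS. Pipette gently against the wall, because torn biofilms are the main source of scatter.

Dissolve dried aqueous extracts in water and filter sterilise them. Dissolve resins in DMSO at 100 mg/mL. Screen at 1,000, 250 and 62.5 µg/mL in RPMI, using 200 µL per well in triplicate and at most 1% DMSO. If a resin separates, lower its concentration or try 0.05% Tween 80 with its own control. Include untreated, solvent and medium-only wells, plus amphotericin B at 0.125 to 16 µg/mL, since fluconazole barely affects mature biofilms. Give every extract cell-free wells processed identically, because plant pigments absorb light and polyphenols can reduce XTT. Keep volatile extracts on separate plates.

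After treatment, wash twice and add 100 µL of 0.5 mg/mL XTT with freshly added 1 µM menadione. Incubate for about two hours at 37°C in the dark, transfer 80 µL to a clean plate, and read at 490 nm. Subtract the matching blanks and express results relative to the solvent control. Retest anything giving at least 50% inhibition as a twofold series on three separate days, confirming killing by scraping and plating.

For biomass, use 0.1% crystal violet on a parallel plate and read the eluted stain at 570 nm, though resins can retain the dye. To test prevention, add extracts with the cells and run a planktonic MIC alongside to distinguish antibiofilm activity from ordinary growth inhibition.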